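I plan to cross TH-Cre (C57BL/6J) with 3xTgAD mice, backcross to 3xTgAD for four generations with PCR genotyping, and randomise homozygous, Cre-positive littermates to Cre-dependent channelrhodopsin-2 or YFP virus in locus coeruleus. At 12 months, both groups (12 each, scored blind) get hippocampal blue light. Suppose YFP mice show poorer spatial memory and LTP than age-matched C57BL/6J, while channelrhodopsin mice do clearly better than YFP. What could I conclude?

Your mice will carry some C57BL/6J DNA from the Cre line, which could shift amyloid and tau pathology. After the initial cross and four backcrosses, however, that contribution averages only about 3%, plus the region around Cre. Randomised littermates share both this background and Cre, so neither plausibly explains the treatment difference. The C57BL/6J comparison is looser, because 3xTgAD has a mixed B6/129 background and those controls also lack your surgery.

From the mouse's side, a session means handling, tethering and light that may slightly warm the hippocampus. YFP mice experience all of this too, so it should cancel. Only channelrhodopsin mice get a burst of transmitter release from locus coeruleus terminals, probably noradrenaline and dopamine. Within seconds to minutes, that can alter arousal and favour plasticity, as it can in healthy animals. Altered movement could affect a memory score, so check speed and exploration, but it would not readily explain better LTP as well.

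You could conclude that activating the locus coeruleus projection to the hippocampus improves spatial memory and LTP in 12-month-old mice carrying the 3xTgAD mutations, assuming histology confirms targeting. The breeding scheme does not undermine that result. Describe the YFP mice as impaired relative to C57BL/6J, without assigning the whole gap to the transgenes. The experiment would not establish reduced pathology, which transmitter is responsible, or a disease-specific rescue, the last of which needs stimulated non-AD controls on a matched background.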